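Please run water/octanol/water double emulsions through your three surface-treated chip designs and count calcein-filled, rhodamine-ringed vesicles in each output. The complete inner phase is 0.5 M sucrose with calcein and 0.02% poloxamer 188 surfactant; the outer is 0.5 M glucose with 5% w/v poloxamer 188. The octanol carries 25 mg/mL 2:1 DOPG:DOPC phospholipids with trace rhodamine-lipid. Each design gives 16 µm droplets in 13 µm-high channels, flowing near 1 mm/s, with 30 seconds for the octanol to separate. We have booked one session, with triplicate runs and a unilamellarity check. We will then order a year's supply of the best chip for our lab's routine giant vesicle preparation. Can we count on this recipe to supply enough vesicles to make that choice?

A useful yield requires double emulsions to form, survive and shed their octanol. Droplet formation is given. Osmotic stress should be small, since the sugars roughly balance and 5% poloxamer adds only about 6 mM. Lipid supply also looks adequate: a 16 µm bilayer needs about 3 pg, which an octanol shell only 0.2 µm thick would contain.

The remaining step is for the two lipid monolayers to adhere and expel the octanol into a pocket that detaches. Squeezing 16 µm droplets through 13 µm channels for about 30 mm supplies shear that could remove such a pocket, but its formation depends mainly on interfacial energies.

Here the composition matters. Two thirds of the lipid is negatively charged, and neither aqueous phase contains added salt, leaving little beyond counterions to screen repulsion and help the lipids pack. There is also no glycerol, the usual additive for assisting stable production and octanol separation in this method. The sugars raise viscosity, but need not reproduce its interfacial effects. The outer phase also carries 250 times more poloxamer than the inner, so the two interfaces may pull very differently as the oil withdraws. The question is therefore whether the bilayer stays sealed during separation. Detached octanol would not prove that, since a burst vesicle leaves an oil droplet too.

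The stated composition cannot settle this, and the guidance is purely empirical. In some laboratories, glycerol-free preparations at 5% poloxamer lose almost all their vesicles at this step, while in others they remain intact. Surfactant-driven tension gradients are a suggested cause, but the disagreement is unexplained. If rupture occurs here, it would probably empty all nine runs and leave nothing to rank.

The recipe should not be relied on until a small batch from one chip has been examined by fluorescence. Plentiful rhodamine rings holding calcein would clear it for the session. Scarce rings, free oil and calcein spread through the background would indicate rupture. In that case, the outer poloxamer should be lowered to 0.1% w/v, keeping 0.02% inside, and the batch repeated, since that level is a working point from a single setup. The comparison and the year's order should follow once the vesicles hold their dye.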